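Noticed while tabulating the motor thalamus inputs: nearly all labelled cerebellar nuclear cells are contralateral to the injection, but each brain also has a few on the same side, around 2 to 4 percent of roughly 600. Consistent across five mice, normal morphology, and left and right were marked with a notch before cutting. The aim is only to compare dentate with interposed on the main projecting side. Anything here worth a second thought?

No, that's expected anatomy. The cerebellar projection to thalamus is overwhelmingly crossed, but a small ipsilateral component is well described in rodents. About 12 to 24 normal-looking cells per brain, consistent across five mice with the sides marked, fits that nicely.

Go ahead and compare dentate with interposed using the contralateral counts, expressed as fractions of each mouse's contralateral total, and give the ipsilateral percentage a sentence in the results.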